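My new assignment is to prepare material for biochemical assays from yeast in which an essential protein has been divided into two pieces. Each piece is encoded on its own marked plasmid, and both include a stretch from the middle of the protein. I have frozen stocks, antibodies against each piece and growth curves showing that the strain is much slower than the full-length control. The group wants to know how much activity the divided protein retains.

I should select for both plasmid markers from the first plate to the harvest flask, including the final overnight expansion. Rich medium looks safe because the cells need both pieces. However, the shared stretch could recombine into a complete gene, freeing cells from the second plasmid. Those cells would outgrow the rest, and I would credit their activity to the divided protein.

I will use synthetic glucose medium lacking both marker nutrients at 30°C, and treat a control carrying both markers identically. Slow growth just needs scheduling. Each stage takes the doubling time in that medium multiplied by log2(target OD/starting OD). I will collect logarithmic cells and make up any shortfall with extra volume. Trimming the shared stretch is no easy fix, since both pieces may need it for stable expression.

Reversion within a night is thinly documented, and recombination is only its likely cause. Selection might also miss some recombinants. Each batch therefore gets an immunoblot with both antibodies, next to the control. A full-length band means I discard it, and a sudden growth spurt is a warning.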